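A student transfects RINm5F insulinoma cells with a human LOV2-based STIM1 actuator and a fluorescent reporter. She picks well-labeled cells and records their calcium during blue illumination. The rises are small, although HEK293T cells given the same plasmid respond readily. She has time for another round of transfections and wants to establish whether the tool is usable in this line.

The usual next move is to add DNA and select even brighter cells, but this assumes that more actuator can never reduce the response.

**Question 1. Why might that assumption fail?**

The actuator opens Orai channels supplied by the host, and the balance between them appears to matter. Bright cells can respond less than dim ones, even when nearly all expressing HEK293T cells respond. Excess actuator might interfere with scarce channels, or dark activity might raise resting calcium or inactivate them. These explanations are untested, and the pattern rests on one β-cell line, so she must check her own.

**Question 2. What should she measure?**

She should compare the actuator alone with actuator plus human Orai1 on one transcript. A Drosophila actuator with Drosophila Orai is a faster alternative, but the species must match. She should sample the entire brightness range, including barely positive cells and nonresponders.

For an unstimulated baseline, she can use a red indicator with a near-infrared reporter. With Fura-2, she should take resting calcium from the first ratio frame, because ultraviolet excitation activates LOV2.

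She then calculates (F − F0)/F0, or the ratio change, near 100 seconds for the human actuator or 15 seconds for the fly pair, adjusting from her traces. She plots response against brightness, inspects the shape and tests the correlation two-sided. She also plots resting calcium against brightness, since a high F0 shrinks normalized responses, and checks for leak by scoring nuclear NFAT in cells fixed in darkness.

**Question 3. What should she do about a negative slope?**

She should co-express the channel or reduce expression. Matching Orai should restore responses in bright cells and make brightness largely irrelevant, so a positive slope is not required. The dose should stay modest, particularly for the fly pair, whose dark activity rises with expression. If endogenous Orai is her subject, she should titrate the actuator instead.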